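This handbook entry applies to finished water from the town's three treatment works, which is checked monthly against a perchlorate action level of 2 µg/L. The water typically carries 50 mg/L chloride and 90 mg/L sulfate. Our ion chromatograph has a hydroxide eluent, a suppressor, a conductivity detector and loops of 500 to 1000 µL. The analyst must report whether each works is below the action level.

Most analysts first fit the biggest loop and calibrate in reagent water. However, ordinary tap-water anions distort the perchlorate peak, so expect results perhaps 30–50% low near 1 µg/L, with smaller losses higher up.

1. Measure the anions and spike comparable perchlorate-free water at 2 and 10 µg/L. High spikes alone understate the loss.
2. At each volume, divide the spike's area by that of an equal reagent-water standard. Experience varies between laboratories, so this local check is essential.
3. Select an adequately sensitive loop recovering 85–115%, because bias grows with volume.
4. If none qualifies, strip the anions with barium/silver/hydrogen-form cartridges. Rinse with 15 mL of water, load at 2 mL/min or less, and discard the first 6 mL. Add calcium chloride if calcium is low or unknown, since the barium resin needs it.
5. Require resolution of at least 1.3, and treat blanks and low spikes too, because cleanup can lose perchlorate.
6. Confirm borderline results by mass spectrometry or matrix-matched calibration, since a precise reading just under the level may be an exceedance.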